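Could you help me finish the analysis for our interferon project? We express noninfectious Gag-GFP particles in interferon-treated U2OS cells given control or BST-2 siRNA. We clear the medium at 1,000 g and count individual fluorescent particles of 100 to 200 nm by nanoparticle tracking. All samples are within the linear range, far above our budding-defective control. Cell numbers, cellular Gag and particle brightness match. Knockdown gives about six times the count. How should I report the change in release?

Your instrument counts individual particles, so soluble Gag does not contribute to the sixfold difference. You can use that ratio as it stands.

Lightly cleared medium causes trouble when the readout is total capsid antigen. Free protein can then dominate the sample in which particles are tethered, making restriction look several times weaker. Not every laboratory sees this, so compare pelletable fractions between conditions if you ever switch to a p24 ELISA. For your present measurement, pelleting would only add a chance to lose material.

I would finish the analysis this way.

1. Multiply each measured concentration by its dilution factor and harvest volume to obtain particles per culture.
2. Average repeat recordings of each sample, and treat independent transfections as your replicates.
3. Divide the knockdown total by the control total within each experiment.
4. Calculate the mean and confidence interval of the log ratios, then transform them back.

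Report that BST-2 knockdown increased released fluorescent particles about sixfold. Show the knockdown efficiency alongside, since any remaining BST-2 may still restrict release.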